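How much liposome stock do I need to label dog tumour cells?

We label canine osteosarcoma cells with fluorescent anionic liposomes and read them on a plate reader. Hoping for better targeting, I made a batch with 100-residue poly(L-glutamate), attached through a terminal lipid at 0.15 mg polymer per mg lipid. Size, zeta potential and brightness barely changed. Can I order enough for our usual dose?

Your chains are densely packed and tethered by one end, so they may shield a surface that already binds cells, even at unchanged charge. Allow for tenfold less association, whereas adsorbing them over poly(L-arginine) may give tenfold more. These estimates rest on one ovarian cancer line, and some grafts help, as hyaluronan can in CD44-rich liver cancer cells.

Before ordering, test coated and bare liposomes on your cells at equal, nonsaturating doses. Subtract autofluorescence and divide coated signal by bare. Divide your usual dose by that ratio, then confirm that the new dose works.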